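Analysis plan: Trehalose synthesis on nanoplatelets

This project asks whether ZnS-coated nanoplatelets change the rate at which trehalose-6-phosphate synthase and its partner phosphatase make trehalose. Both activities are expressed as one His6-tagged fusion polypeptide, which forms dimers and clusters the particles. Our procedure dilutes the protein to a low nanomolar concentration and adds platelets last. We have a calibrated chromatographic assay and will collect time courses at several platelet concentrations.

Assembly order deserves attention when separate tagged enzymes cross-link particles. Adding those enzymes in reaction order, roughly 10 minutes apart, can outperform premixing, probably by influencing which ones sit together. That benefit varies among laboratories and should be checked against a premixed control wherever it is sought.

Here both activities belong to one polypeptide. They necessarily reach the surface together in a fixed ratio, so there is no enzyme order to choose. We will keep the existing procedure.

Each platelet concentration, including zero, will be prepared in triplicate with the same protein concentration. After equal incubations, we will add substrates and sample the unshaken reactions at fixed times. Protein-free blanks will establish background, and we will record any precipitation.

For each preparation, we will fit the linear region of trehalose concentration against time. We will report mean slopes and their ratios to the platelet-free rate, with confidence intervals. An increase will not by itself establish channeling, because particle binding can also speed up an individual enzyme.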